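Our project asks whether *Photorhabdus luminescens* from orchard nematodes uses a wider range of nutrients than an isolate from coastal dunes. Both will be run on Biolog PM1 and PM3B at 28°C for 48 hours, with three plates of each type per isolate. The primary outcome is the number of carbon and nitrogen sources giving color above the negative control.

Cells will be suspended in ammonium-free M9 salts with 1× Dye Mix A, replacing Biolog's IF-0a. The usual fluid is reported to hinder *Photorhabdus* growth and respiration, which could shrink both counts. Tested strains also cannot use inorganic nitrogen, so PM1 will get 0.05% w/v Casamino Acids, and ammonium will not be a positive control. PM3B will get 20 mM D-mannose without Casamino Acids. As the evidence is slight, we will first compare color in the two fluids, giving each both supplements and the same dye and inoculum.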